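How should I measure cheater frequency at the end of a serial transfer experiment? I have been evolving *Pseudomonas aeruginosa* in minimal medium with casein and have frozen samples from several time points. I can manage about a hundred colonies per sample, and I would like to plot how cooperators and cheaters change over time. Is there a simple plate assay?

Most people reach for skim milk agar, perhaps adding adenosine plates to check LasR. Unfortunately, rpoS mutants pass both. They cheat on a secreted aminopeptidase needed for casein growth, and can account for up to roughly one cell in four.

Keep those plates, but also put every colony on M9 agar made without ammonium, with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as the only nitrogen supply. Read it after 24 hours at 37°C against wild-type, lasR and rpoS strains, treating borderline growth as failure.

Your cheater total is the milk-positive, NAG-negative colonies plus those negative on both milk and adenosine. Cooperators pass all three. List colonies failing only adenosine as intermediates, and repeat anything else.

Then validate your supposed cooperators as carefully as your cheaters. Sequence rpoS, lasR and psdR in some of each, grow them alone on casein, and compete them at 1:99 against a psdR-matched producer. Cheaters do badly alone but increase in mixture. NAG's mechanism is unknown and its support comes only from PAO1, so these checks matter more in other strains.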